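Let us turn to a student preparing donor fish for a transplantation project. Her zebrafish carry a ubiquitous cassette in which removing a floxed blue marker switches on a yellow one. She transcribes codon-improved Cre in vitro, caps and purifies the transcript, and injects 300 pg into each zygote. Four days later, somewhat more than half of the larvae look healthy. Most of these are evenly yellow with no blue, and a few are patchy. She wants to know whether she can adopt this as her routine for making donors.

The customary approach is to dose a zygote in picograms, and its flaw is that it relies on the embryo to manufacture the enzyme. Carry that habit over to purified TAT-Cre protein and it fails, most likely because nothing replenishes the supply. A hundred picograms of protein gives no visible switching, and you need about a nanogram.

So ask what went through her needle. It was a capped transcript, which ribosomes read over and over. The reason for going up to a nanogram is absent, and 300 pg is an appropriate amount of this mRNA.

We can therefore take her results at face value. A patchy minority and the loss of a fair share of embryos are both ordinary with this reagent. She should keep the dose and count on about one usable fish for every two carriers injected, with some extra for poor clutches. She should also raise uninjected and mock-injected siblings alongside, and continue to accept only fish with uniform yellow and no remaining blue. Yes, she can make it her routine.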